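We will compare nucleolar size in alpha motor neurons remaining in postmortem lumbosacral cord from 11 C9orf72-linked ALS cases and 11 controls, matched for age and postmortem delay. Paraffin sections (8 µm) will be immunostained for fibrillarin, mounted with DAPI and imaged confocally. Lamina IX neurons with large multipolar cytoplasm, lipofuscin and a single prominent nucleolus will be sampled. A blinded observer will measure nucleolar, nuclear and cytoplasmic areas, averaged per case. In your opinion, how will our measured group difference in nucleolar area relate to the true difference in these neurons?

Let's begin with the signal: we are outlining a fibrillarin-rich body inside the nucleus. Lipofuscin fluoresces too, but it sits in the cytoplasm, so DAPI lets us exclude it.

If nucleoli were truly unchanged, could we still see shrinkage? We could if gamma motor neurons filled the ALS sample as alpha neurons died. But we would need substantial, lopsided contamination, and requiring large, multipolar, lipofuscin-bearing lamina IX cells makes that unlikely. We also measure nuclear and cytoplasmic areas, so we can check whether the difference persists among similarly sized cells.

Could we hide a real change? Requiring a prominent nucleolus might exclude the most shrunken ones. However, these nucleoli are roughly 4–5 µm across, and even a 30% loss of area reduces diameter by only about 16%, leaving them conspicuous. Off-centre cuts in 8 µm sections trim some profiles, but do so similarly in both groups.

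So we should expect the measured difference to reflect the true one in direction and approximate size, perhaps slightly understating it if severely atrophic cells are missed. It applies to the surviving, recognisable alpha motor neurons, which is the population we set out to compare.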